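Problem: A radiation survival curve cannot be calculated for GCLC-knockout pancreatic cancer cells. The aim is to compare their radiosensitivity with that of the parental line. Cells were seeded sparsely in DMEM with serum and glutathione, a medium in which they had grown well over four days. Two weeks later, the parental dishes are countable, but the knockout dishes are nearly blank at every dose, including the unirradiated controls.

Likely cause: The medium cannot sustain clonal growth, so these dishes say nothing about radiosensitivity. Glutathione alone supports brief growth of GCLC-null cells but almost no colony formation.

Remedy: Add both 3 mM reduced glutathione (0.92 mg per mL of medium, freshly dissolved in water) and 100 µM β-mercaptoethanol (55 mM stock diluted 1:550). Keep both in stock cultures and assay dishes. Ferroptosis protection is a poor substitute because the death is mainly apoptotic, and glutathione ethyl ester cannot be trusted to restore intracellular glutathione.

Before irradiating again, seed 1,000–3,000 knockout cells per 60 mm dish with and without β-mercaptoethanol, and inspect them at days 10 and 17. This check matters because the recipe rests on two lines and experience elsewhere is mixed. Expect fewer, smaller colonies than the parent gives, even with both supplements.

Then repeat the curve, normalising each line to its own unirradiated plating efficiency. Give both lines identical medium and report its composition, since added thiols can themselves alter radiation responses.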